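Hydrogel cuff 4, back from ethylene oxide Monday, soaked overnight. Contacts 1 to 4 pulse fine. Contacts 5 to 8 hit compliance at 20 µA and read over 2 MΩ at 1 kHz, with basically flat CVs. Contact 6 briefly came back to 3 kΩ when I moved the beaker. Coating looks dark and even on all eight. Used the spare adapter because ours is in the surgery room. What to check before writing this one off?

Check the spare adapter first. Four consecutive contacts failing together suggests a shared connection, and contact 6 returning to 3 kΩ on movement suggests a working electrode behind an intermittent open circuit. Ethylene oxide damage wouldn't come and go, and even bare metal should read far below 2 MΩ.

Stop pulsing 5 to 8, keep the cuff wet, and work through these using 1 kHz impedance:

- Unplug the adapter, look for bent, recessed or salt-crusted pins, and reseat it. Confirm its pinout matches yours, because an identical housing can hide different wiring.
- With the cuff disconnected, check each adapter line with a multimeter while flexing the cable. Expect a steady reading of a few ohms at most. Keep the meter off the coated contacts, since it applies DC.
- Route contacts 5 to 8 through the lines that work for 1 to 4, or borrow your usual adapter for five minutes. This is the deciding test: if they recover, the fault is upstream of the cuff.
- If they stay open, make sure the cuff is fully submerged and gently flush the lumen with degassed PBS. A trapped bubble can cover several contacts and shift when the beaker moves.
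- If that fails, watch contact 6 while gently moving one section of lead at a time, then inspect the connector joints and cuff exit under a microscope. A jump in impedance locates the break.

If they recover, tape the cable down and repeat impedance, CV and voltage transients on all eight. The cuff is electrically fine if 5 to 8 resemble 1 to 4 and stay steady with movement. Unless the soak and testing were aseptic, it will need rinsing in deionised water, resterilising and rechecking before implantation.

Write it off only if the fault is inside the lead or cuff, since a connector joint can often be resoldered and repotted. Even then, contacts 1 to 4 remain useful for bench work.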